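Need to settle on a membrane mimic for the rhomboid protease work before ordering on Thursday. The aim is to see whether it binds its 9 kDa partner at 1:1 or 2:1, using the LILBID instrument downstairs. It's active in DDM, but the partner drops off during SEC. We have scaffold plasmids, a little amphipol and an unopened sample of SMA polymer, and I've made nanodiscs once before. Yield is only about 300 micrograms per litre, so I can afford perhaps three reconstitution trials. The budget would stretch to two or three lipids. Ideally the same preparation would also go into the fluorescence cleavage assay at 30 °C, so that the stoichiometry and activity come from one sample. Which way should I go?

Go with scaffold nanodiscs. They give you a defined bilayer that suits both LILBID and the cleavage assay, and losing the partner in DDM may reflect detergent competition or simple dilution. Order DMPC and DMPG, which are fluid at 30 °C, plus POPC in case the protease prefers a thicker bilayer. I'd start with DMPG, since about 13 attached lipids span your 9 kDa step and it tends to leave fewer on the scaffold than PC does. The protease's own peaks may benefit less, and headgroups can alter binding and activity, so check cleavage first.

1. Start expressing MSP1D1, after checking that its mass (22 kDa cleaved, about 25 tagged) avoids your protease and both complexes.
2. Use about 100 µg of protease with DMPG, at roughly 1:8:550 protease:scaffold:lipid, and remove detergent with Bio-Beads at 25 °C.
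3. Include a fourfold excess of partner during assembly if it is membrane-embedded. If it is soluble, add it after the final buffer exchange and titrate, so that 2:1 binding has a chance to appear.
4. Purify through a tag unique to the protease, exchange into 100 mM ammonium acetate and aim for 10 to 20 µM. Split this between the assay and LILBID, starting at low laser energy.
5. Spend trial two on the lipid ratio or, if activity is poor, on 3:1 DMPC:DMPG or POPC, and keep the third for a repeat.

Amphipol is the fallback if reconstitution losses are too high. SMA is better if native lipids prove essential, but its heterogeneity could obscure a 9 kDa step. Before Thursday, try LILBID on the DDM mixture without SEC, as a few microlitres might already reveal the stoichiometry.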